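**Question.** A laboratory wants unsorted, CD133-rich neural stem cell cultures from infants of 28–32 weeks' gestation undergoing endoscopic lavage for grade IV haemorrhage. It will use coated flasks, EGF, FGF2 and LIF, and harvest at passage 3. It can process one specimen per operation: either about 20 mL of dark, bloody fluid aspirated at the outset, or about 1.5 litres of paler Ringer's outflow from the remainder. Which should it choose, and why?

**Model answer.** The choice is between what a compartment already holds and what can be rinsed from it afterwards. Volume is a poor guide in such cases. Cells that detach gradually have time to accumulate in undisturbed fluid, so the first withdrawal probably takes a disproportionate share, however much rinsing follows.

Here the cells are thought to come from the ruptured germinal zone. The large specimen looks cleaner and might seem to contain freshly dislodged cells, but it gives cultures that are only about one-quarter CD133-positive at passage 3, compared with about two-thirds for the small one. One could not deduce that this gap would outlast growth in stem cell medium, but it does. Choosing the outflow would sacrifice more than half the attainable purity. The evidence is limited, and concerns proportion and not total yield, but proportion is what this laboratory needs.

It should take the 20 mL, making sure that it is aspirated with minimal suction before irrigation and that no washings are added. The sample is spun at 370 × g for 10 minutes and plated directly, since its red cells do not prevent establishment. The medium is changed at 24–48 hours, when small aggregates should be visible among the erythrocytes.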